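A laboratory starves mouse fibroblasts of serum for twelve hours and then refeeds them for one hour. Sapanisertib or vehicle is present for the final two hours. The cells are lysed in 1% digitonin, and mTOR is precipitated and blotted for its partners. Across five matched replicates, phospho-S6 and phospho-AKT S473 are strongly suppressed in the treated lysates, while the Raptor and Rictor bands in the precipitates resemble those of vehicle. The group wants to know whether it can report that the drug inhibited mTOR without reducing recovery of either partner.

The interpretation depends on how the drug binds. Compounds that recruit FKBP12 to mTOR, such as everolimus and RapaLink-1, call for caution. Within about two hours they can lower Rictor as well as Raptor in an mTOR precipitate, even at doses that leave AKT phosphorylation intact.

Sapanisertib competes with ATP at the active site and does not recruit FKBP12, so that concern does not apply. Suppressed substrate phosphorylation with steady partner recovery is the expected pattern, and the straightforward reading is correct.

Quantify the blots in the ordinary way. In each lane, divide the Raptor and Rictor signals by the precipitated mTOR signal. Divide each treated ratio by its matched vehicle ratio, and summarize the five replicates with a mean and confidence interval. Values near 1 indicate unchanged recovery, and the interval shows how large a change could have gone undetected. Present phospho-S6 and phospho-AKT, each relative to its total protein, beside these values.

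The group can then report that sapanisertib inhibited signaling from both complexes without detectably changing recovery of either partner.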